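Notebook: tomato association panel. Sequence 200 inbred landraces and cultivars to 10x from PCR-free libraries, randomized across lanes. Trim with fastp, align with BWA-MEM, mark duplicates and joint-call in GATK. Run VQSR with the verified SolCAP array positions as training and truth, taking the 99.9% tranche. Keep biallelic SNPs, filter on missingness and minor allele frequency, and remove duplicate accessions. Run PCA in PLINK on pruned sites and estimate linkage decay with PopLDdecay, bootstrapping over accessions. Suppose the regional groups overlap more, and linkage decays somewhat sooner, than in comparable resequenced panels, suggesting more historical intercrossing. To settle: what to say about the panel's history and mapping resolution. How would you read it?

Greater overlap and faster linkage decay could both follow from intercrossing, but both could also follow from false genotypes, so they are not independent confirmation. Lane effects and amplification artefacts are unlikely given randomization and PCR-free libraries. Tenfold coverage is generally adequate for inbred lines, and duplicate removal and pruning limit distortion of the PCA.

The weaker step is deciding which sites are real. SolCAP supplies only several thousand positions, mostly in well-behaved genic sequence, which is a small and narrow training set for millions of candidates in a repetitive genome. The 99.9% tranche sets the cutoff low enough to retain nearly all those known sites, including poorly scoring ones. It does not mean that 99.9% of accepted calls are true. Many artefacts from collapsed paralogues and mismapped repeats could pass while recovery of array sites looks excellent.

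The later filters offer limited protection. A frequency threshold removes scattered rare errors, but mismapping recurs across accessions and produces apparently common, well-covered SNPs. These often correlate poorly with their neighbours, lowering the linkage curve and shortening the distance at which it crosses a threshold. Pruning can then enrich them, because it discards correlated real markers, and so blur the regional groups. Bootstrapping accessions reproduces the same bias. Such sites should often show excess heterozygosity, which is conspicuous in inbred tomato, yet nothing in the plan examines it.

Claims of extra intercrossing or finer mapping resolution should therefore wait for one check. Rerun the PCA and decay analysis on a stringent subset of uniquely mappable sites with normal depth and low heterozygosity, keeping the same frequency threshold. If groups sharpen and linkage extends, calling error is the likely explanation. If both patterns persist, more mixing among these accessions becomes credible. Confidence is fairly high that the filter is permissive, but only moderate that it explains the difference.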